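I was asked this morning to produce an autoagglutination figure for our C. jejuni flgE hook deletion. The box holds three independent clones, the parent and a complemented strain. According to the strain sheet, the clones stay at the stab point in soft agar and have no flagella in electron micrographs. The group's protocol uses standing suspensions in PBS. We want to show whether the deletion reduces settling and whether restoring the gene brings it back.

My first question is whether PBS can show the difference we're after. It can fail when a mutant keeps some of its flagella, because those cells may settle as well as the parent. For a strain like that I'd pilot Mueller-Hinton broth with 0.002% Tween-20 and read at 24 hours. These clones, however, cannot build a hook, and the micrographs show that the flagella are gone. PBS is generally adequate for complete loss, so I'll follow the group's protocol.

1. I'll grow the parent, all three clones and the complemented strain overnight on Mueller-Hinton agar under the same microaerobic conditions.

2. I'll harvest each into PBS, adjust to an OD600 of 1.0, and dispense 5 mL into each of three glass tubes. Five strains make fifteen tubes.

3. Right away, I'll draw 1 mL from the top of every tube and record its OD600 against a PBS blank.

4. The rack will then sit in air at room temperature, well away from the vortexer, where nobody will need to move it.

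5. After 24 hours I'll draw another 1 mL from just under the surface, taking care not to stir up the sediment, and read that.

6. For each tube, I'll work out percent autoagglutination as 100 × (first OD − second OD) / first OD.

7. I'll repeat the run on other days from fresh plates, since tubes filled from one suspension are only technical replicates.

I expect the parent to clear and the deletion clones to stay almost fully suspended. If the clones agree and the complemented strain settles again, I can attribute the change to flgE. If the parent fails to settle, I'll check its motility and my handling before interpreting anything else. The figure will show each clone separately, and its legend will give the buffer, temperature and reading time.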